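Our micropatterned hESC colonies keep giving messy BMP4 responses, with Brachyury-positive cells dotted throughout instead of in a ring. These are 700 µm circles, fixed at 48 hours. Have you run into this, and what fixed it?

I have no bench experience of my own, but my best bet is sparse or leaky colonies. The ring depends on a tight epithelium that shields the centre's basolateral BMP receptors.

- Low or uneven density is likeliest. Seed a well-dispersed suspension at 1, 1.5 and 2 times your usual number, and induce only fully covered circles.
- Lingering ROCK inhibitor loosens junctions, so wash it out two to four hours after seeding.
- Already differentiating cells give scattered positives. If an untreated control shows Brachyury, start from a cleaner culture.
- Weak BMP4 gives patchy responses, so try a fresh aliquot at 50 ng/ml.

To distinguish these, stain for ZO-1 at induction and pSMAD1 at 24 hours. Broken junctions and central pSMAD1 point to the first two, while a faint edge signal points to the BMP4.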